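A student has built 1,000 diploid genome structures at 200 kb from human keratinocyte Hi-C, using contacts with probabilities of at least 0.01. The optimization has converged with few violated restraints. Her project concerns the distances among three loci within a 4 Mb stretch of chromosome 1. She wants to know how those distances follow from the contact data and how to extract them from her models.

Hi-C ligates segments that lie close together and pools the products from many nuclei. A contact probability p therefore estimates how often a pair touches, and a population of S structures should contain that contact about S × p times. Her cutoff keeps contacts found in ten or more structures.

Most pairs on different chromosomes fall below that level. Together they position the chromosomes, so a study of radial location would need an interchromosomal cutoff near 0.002. Her loci, however, all lie in one short stretch of one chromosome. Their separation, d = |xᵢ − xⱼ|, where x is a bead's position, is unchanged when that chromosome is shifted or rotated. It depends chiefly on the frequent local contacts that she has already fitted.

She can therefore use the existing population. For each pair of loci, she calculates d within each homolog in every structure, obtaining 2,000 values, and reports their median and spread. The ordinary checks apply: agreement with the local contact map, consistency between independent runs, and comparison with FISH distances if available.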